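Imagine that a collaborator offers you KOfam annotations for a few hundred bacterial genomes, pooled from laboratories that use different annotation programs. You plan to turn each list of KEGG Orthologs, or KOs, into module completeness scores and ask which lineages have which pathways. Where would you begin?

Begin by asking which of those KOs have no bit score threshold. KofamScan normally skips them, whereas MicrobeAnnotator v2.05 takes even dreadful hits. Plot the lists untouched, and software differences can look like biology. So strike those calls, recompute, and regard altered modules as unsettled.

Where there is a threshold, near misses offer extra, less well supported annotations. Label an unannotated protein if every hit with at least half that score and an e-value no greater than 1e-5 names one KO. Treat all genomes alike, and only then compare lineages.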